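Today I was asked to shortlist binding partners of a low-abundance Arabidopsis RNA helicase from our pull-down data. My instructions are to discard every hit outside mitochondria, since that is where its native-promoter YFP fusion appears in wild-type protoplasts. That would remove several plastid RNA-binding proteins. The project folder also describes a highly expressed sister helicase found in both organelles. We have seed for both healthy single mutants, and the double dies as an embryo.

My shortlist depends on that compartment list being complete, and every image came from cells containing the sister helicase. An abundant, redundant paralog can leave one pool of a scarce protein undetectable, even at high laser power. I could be about to discard real partners.

The comparison I need most is the same native-promoter construct in the sister's knockout and in wild type. I will verify the knockout, transfect both in parallel, and add wild-type cells with a UBIQUITIN10-driven fusion to ask whether abundance limits detection. The tagged sister will be my plastid positive control.

After about 24 hours, I will image at matched settings, exposing for faint plastid YFP. Cells of each genotype without the construct will set the background. I will judge overlap with chlorophyll in single sections and record the positive fraction per preparation.

If both tests show plastid signal, the plastid hits stay as candidates, pending support from wild-type organelle proteomics. If only overexpression does, I will flag possible mistargeting. Until then, I am deleting nothing.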